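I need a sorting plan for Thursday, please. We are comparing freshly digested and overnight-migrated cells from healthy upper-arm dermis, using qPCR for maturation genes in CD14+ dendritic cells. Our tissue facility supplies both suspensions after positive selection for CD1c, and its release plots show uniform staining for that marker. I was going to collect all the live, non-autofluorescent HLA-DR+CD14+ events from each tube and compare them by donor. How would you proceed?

Apply your proposed CD14+ gate to both tubes, placing the boundary with a fluorescence-minus-one control for each. It will give you comparable cells.

That gate causes trouble in unfractionated dermal digests, where it also captures CD1c− macrophages. Because these stay in the skin while CD1c+ dendritic cells migrate, their absence from the overnight sample looks like gene regulation. Both samples must be CD14+CD1c+ to avoid this. Your facility delivers only CD1c+ cells, so the unwanted population is already gone and you need no further separation.

Sort equal numbers of singlets straight into lysis buffer, and process each donor's pair together. Normalize to reference genes that are stable in culture, subtract the digested ΔCt from the migrated ΔCt, and report fold change as 2^(−ΔΔCt), provided amplification efficiencies are close to 100%. Run the paired statistics on the ΔCt values. Bear in mind that digestion may raise baseline maturation transcripts and narrow the difference.

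Experience with these subsets is uneven from lab to lab, so keep checking the release plots as new donors come in.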